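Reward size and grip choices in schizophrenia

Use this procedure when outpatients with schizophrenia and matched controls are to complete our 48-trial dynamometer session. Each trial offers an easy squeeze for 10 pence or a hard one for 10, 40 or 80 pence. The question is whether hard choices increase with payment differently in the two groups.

1. Count each group's participants with 48 hard choices. Some schizophrenia samples have about triple the control share, but labs' findings conflict, so check ours.
2. Estimate group differences at each payment, and the group-by-reward interaction, with and without them. Their flat responses, hidden in averages, can determine whether the interaction is significant.
3. Regard deficits appearing only after exclusion as provisional, because removing top scorers lowers a mean.
4. Keep the full sample and state the counts if they are rare, balanced and barely shift the estimates. Otherwise, report the rates and both analyses.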